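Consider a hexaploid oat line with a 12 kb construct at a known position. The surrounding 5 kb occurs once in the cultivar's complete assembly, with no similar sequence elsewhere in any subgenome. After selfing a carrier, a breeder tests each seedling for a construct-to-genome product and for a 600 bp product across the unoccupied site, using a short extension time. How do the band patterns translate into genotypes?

Most people would let each band stand for one allele, and here that reasoning holds. An occupied chromosome yields the junction product but is too long to amplify across. An unoccupied chromosome yields only the 600 bp product. The inference breaks down when a related locus supplies that product in homozygotes, but this region has no relatives, despite the plant being hexaploid. It follows that the junction band alone means homozygous, both bands mean hemizygous, and the 600 bp band alone means wild type. Score directly from the gel.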